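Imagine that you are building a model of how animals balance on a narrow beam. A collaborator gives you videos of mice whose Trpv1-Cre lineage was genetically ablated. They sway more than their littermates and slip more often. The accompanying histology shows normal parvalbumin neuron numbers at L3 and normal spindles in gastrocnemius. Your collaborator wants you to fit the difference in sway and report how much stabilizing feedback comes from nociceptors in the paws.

That parameter is interpretable only if other feedback survived. Proprioceptors have different molecular identities for different muscles, and embryonic Trpv1 expression lets this Cre reach some that serve the back. Your model could charge their absence to the paws.

Gastrocnemius cannot reveal that loss, and L3 barely can. Multiply the back subtype's share by the fraction killed. If half die, a lumbar ganglion with a 10% share loses 5% of its proprioceptors, while a mid-thoracic ganglion with a 60% share loses 30%.

So request three littermate comparisons before fitting. Ask for parvalbumin/Runx3 counts at T6-T9, kept apart from L3-L4. Ask for absolute numbers of innervated spindles and tendon organs in erector spinae and leg, using VGLUT1 and neurofilament. Finally, ask for VGLUT1 boutons on ChAT-positive motor neurons, separating the median column, which these back afferents contact, from the limb-serving lateral column.

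If the back pathway is depleted, these videos cannot isolate a nociceptor term. Whether such depletion actually causes sway is still an open question.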